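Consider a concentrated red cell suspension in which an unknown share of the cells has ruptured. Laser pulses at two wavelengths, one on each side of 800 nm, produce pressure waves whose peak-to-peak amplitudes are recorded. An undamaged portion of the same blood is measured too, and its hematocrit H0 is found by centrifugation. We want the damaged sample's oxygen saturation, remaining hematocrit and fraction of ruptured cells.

Begin with the origin of the signal. Absorbed light heats the sample and generates pressure, so amplitude depends on both absorption and the light available locally. Hold geometry fixed and divide by incident fluence and gain to obtain P1 and P2.

Let D1 and D2 be the extinction coefficients of deoxyhemoglobin at the two wavelengths, and let E1 and E2 be those of oxyhemoglobin. For apparent amounts a and b, we write:

P1 = D1·a + E1·b

P2 = D2·a + E2·b

With Δ = D1·E2 − D2·E1, the solutions are a = (P1·E2 − P2·E1)/Δ and b = (D1·P2 − D2·P1)/Δ. Apparent hemoglobin is T = a + b, and the undamaged portion gives T0.

Conservation of hemoglobin suggests that T must equal T0. However, that assumes each unit of hemoglobin yields the same signal after rupture. In concentrated blood at these wavelengths, lysing a fraction f instead multiplies both amplitudes by roughly 1 − f. This crucial step is empirical. Reduced scattering may weaken energy deposition near the surface, but the cause is unsettled, and free hemoglobin certainly still absorbs.

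Because the equations are linear, a and b shrink by the same factor, giving T ≈ (1 − f)·T0. It follows that:

f ≈ 1 − T/T0

Intact hematocrit ≈ H0·T/T0

Saturation is b/T, in which the factor largely cancels. Without T0, lysis cannot be separated from a low starting hematocrit.

Finally, correct the approximation, which tends to exaggerate larger values of f. For each donor, mix intact blood with fully lysed, clarified blood, fit estimated against known f, and read unknowns from that curve. Assay hemoglobin independently to exclude losses with debris, check hematocrit and saturation separately, and set a detection limit from replicates. Support is limited to samples outside the body near 50% hematocrit and up to 30% lysis, so other conditions require fresh calibration.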